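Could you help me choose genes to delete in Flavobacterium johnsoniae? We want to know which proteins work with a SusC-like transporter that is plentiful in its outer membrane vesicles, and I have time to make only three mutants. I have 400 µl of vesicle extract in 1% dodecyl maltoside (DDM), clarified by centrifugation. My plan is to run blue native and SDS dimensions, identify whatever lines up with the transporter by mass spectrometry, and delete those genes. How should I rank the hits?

Your extract has had only a clearing spin, so it still contains the solubilised vesicle lipid. Such extracts can smear on native gels, possibly because of that lipid. Unrelated proteins would then overlap your transporter while real partners formed no distinct spots, and you could delete the wrong genes.

Settle the resolution before ranking anything. Set aside half the extract and mix the other 200 µl with 1.8 ml of cold native sample buffer containing 0.5% DDM. Bring it back to 200 µl in a 100 kDa regenerated cellulose concentrator, starting at about 3,000 × g and mixing gently between short spins. Reassay the protein, and add 0.5 µl of 5% Coomassie G-250 per 20 µl just before loading.

Run both halves at equal protein loads, since support for this wash comes from gel appearance in a single species. Look for proteins escaping into the filtrate and for newly appearing subcomplexes. Then give priority to proteins whose compact spots reproducibly match the transporter's position and shape along the native axis.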